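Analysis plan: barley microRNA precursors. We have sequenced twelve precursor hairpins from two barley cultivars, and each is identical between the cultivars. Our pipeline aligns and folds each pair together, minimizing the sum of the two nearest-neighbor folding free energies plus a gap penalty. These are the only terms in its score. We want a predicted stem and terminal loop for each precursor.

Identical inputs arise when cultivars have had little time to diverge. They can cause trouble for a pairwise grammar trained on diverged homologs, which may treat conservation as evidence of pairing and add false pairs without recovering more true ones. Our program scores only folding energy and gaps, so a conserved loop earns no reward for pairing. We will therefore run the pipeline as usual and annotate the stems and loops from its output. We will report these as ordinary minimum free energy predictions, since the second copy supplies no comparative evidence.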